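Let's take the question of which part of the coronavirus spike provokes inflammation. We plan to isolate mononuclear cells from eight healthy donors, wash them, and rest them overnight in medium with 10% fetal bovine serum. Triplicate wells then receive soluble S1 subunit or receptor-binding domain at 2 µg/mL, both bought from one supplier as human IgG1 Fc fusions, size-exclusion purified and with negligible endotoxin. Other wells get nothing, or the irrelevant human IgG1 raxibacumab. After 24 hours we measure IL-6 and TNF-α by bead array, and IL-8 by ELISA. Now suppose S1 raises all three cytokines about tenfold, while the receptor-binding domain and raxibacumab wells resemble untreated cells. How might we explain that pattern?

The Fc tag deserves a look first, since clustered Fc can activate monocytes. At 2 µg/mL, though, dimeric S1-Fc (roughly 250 kDa) is about 8 nM, while the receptor-binding domain (RBD) fusion (roughly 120 kDa) is about 17 nM. Your quiet RBD wells therefore contain twice as much Fc, and raxibacumab is quiet too. S1 would need to aggregate selectively, which size-exclusion purification makes unlikely.

Endotoxin could also differ between preparations, and monocytes respond to roughly tens of pg/mL. But if negligible means around 0.01 EU/µg or less, you are adding at most about 2 pg/mL, an unlikely source of a tenfold rise in all three cytokines. Nor is RBD underdosed: it is in molar excess over S1, and roughly ten million molecules per cell, assuming a million cells per mL, should easily last 24 hours.

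The likeliest explanation is that the response, probably from monocytes, requires part of S1 outside the RBD, either the N-terminal domain, the C-terminal subdomains, or a structure present only in intact S1. RBD alone is insufficient at this dose, which argues against simple ACE2 binding as the trigger. An equimolar comparison with the N-terminal domain and RBD-deleted S1 would distinguish these possibilities.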